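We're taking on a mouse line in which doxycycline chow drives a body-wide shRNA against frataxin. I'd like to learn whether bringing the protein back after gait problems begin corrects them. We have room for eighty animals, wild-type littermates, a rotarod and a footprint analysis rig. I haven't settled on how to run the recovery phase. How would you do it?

Start from the fact that your deficiency is maintained by a drug with its own action on the affected organelle. Two insults to one process can be much worse than either alone. Dropping the drug, the tempting way to reverse such a model, relieves both and cannot tell you which mattered.

In your case, doxycycline impedes translation in mitochondria already short of frataxin. Plain chow might improve gait largely by removing that burden, making the protein look more effective than it is, and littermates with sound mitochondria would give no warning. The idea comes from limited evidence, with mixed results elsewhere, so build in a test of it.

I would leave the doxycycline in and deliver frataxin by AAV, recoded so that the shRNA misses it. Pilot several doses, aiming for roughly normal levels in target tissues. The window may be narrow: intravenous AAV8 near 3 × 10^14 vector genomes/kg can push the heart beyond twentyfold normal and kill, while a third of that may do little.

At onset, randomize mice, balanced for performance, to restoring or empty vector. Add a withdrawal arm, medicated wild types, uninduced transgenics and a few healthy vector recipients. Follow them for twelve weeks, with tissue protein measurements and neuron counts. Credit frataxin if the vector helps during dosing, and suspect the drug if only withdrawal helps, especially before protein returns.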